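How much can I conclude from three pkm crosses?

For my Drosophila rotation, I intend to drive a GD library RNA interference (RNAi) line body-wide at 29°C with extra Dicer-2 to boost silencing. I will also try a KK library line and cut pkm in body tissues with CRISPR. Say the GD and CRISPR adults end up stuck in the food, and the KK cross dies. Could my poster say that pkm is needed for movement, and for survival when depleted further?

No. Those reagents do produce those effects in Drosophila, but germline pkm nulls, which inherit a disabled gene, survive and do not get stuck. The KK line even kills flies that have no functional pkm, so its lethality is an artifact. The stuck adults probably reflect separate side effects that look alike, although compensation in nulls has not been excluded.

Here is how to get a claim you can defend.

1. Get two independent nulls and confirm both by sequencing. This matters most, so ask for stocks now. Making your own takes several generations: use germline CRISPR with four guides and retain frameshifting deletions.

2. Rear the nulls, reagent crosses and driver-only controls together at 29°C. Turn the vials upside down before adults emerge so that you can count those that would sink into the food.

3. Base your conclusion on the nulls. A defect in them would justify a requirement, ideally backed by rescue with a restored gene. For pkm, expect mobile flies, which make the gene dispensable for this trait under your conditions without excluding subtle functions.

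4. To investigate the mismatch, cross each reagent into null and wild-type backgrounds. Include only true nulls in the former, and compare each group with siblings lacking the reagent. If the phenotype remains without a functional target, it is an artifact. If it goes away, suspect compensation or, for CRISPR, a side effect of cutting at sites missing from the null. Test GD and CRISPR individually, because the KK verdict applies only to KK.

Gentler RNAi causes fewer problems but cannot replace this work. The KK line against the related gene Wall kills at 25°C without extra Dicer-2, although Wall nulls look normal.

On the poster, describe what each reagent does, show the nulls next to them, and remove both claims that pkm is needed.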